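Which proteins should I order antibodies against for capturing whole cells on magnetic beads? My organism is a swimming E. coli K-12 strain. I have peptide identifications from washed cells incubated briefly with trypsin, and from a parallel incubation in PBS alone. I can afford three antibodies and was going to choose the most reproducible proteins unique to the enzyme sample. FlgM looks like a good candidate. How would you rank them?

First sort all your hits into surface-anchored, secreted and cytoplasmic proteins, using annotation and known biology, and rank only the anchored ones. Capture needs a target that stays attached to the cell, and FlgM is a soluble exported regulator.

Being unique to the enzyme sample does not establish attachment. Washed cells in PBS may yield almost no detectable secreted protein, while trypsin changes what is released or recovered. FlgM can therefore survive subtraction reproducibly and still be a poor capture target. Then work through these steps.

1. Check the preparation. A reasonable starting point is washed, mid-log cells with 2 µg/mL trypsin for 15 minutes at 37°C, alongside a no-trypsin tube.
2. Make sure that both supernatants were digested with fresh trypsin for about 20 hours after cell removal, and repeat the experiment if they were not. This makes poor digestion an unlikely reason for an empty control, although secreted proteins can still be missing from it.
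3. Compare treatments within each class. Record trypsin-only secreted proteins as showing protease-dependent recovery, and take them off your shopping list.
4. Assess lysis in every sample using ribosomal proteins and elongation factor Tu. Distrust candidates that track these markers. A secreted protein that does not track them is still not shown to be anchored.
5. Rank the anchored candidates by reproducibility and known external regions, then confirm antibody binding to intact cells. Do not reject a domain for lacking peptides, because exposed folds can resist trypsin.

The FlgM pattern rests on limited Salmonella evidence and is an inference for E. coli. If you need its cause, spike intact protein into a control before cell removal to measure losses, use inactivated trypsin to test whether cleavage is required, and immunoblot pellets and supernatants. These checks are sensible but not yet validated for this purpose.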